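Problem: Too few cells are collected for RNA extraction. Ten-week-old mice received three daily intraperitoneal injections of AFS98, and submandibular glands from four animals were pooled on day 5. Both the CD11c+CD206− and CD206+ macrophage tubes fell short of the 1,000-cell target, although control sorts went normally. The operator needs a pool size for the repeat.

Most people would scale up by the drop in total macrophages, but that mainly tracks the abundant, strongly depleted CD11c+ cells. Although both subsets need CSF1R to develop, brief blockade can affect them unequally. Labs disagree on whether CD206+ cells are spared, so check your regimen. Provisionally allow for 5–20% retention of each, then count both per gland in a few treated and isotype mice, confirming losses in sections. Divide 1,000 times your safety factor by each treated yield per mouse, round up, and use the larger pool. Either subset may set it.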